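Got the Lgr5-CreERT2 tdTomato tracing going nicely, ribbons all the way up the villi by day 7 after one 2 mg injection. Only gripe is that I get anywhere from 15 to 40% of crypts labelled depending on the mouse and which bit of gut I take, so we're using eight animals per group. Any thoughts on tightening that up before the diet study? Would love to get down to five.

Much of that spread comes from the Lgr5 allele, assuming it's the usual EGFP-IRES line, which is silenced in patches, increasingly so distally.

1. Take the same segment, measured from the pylorus, and score at least 200 crypts across spaced Swiss roll sections.
2. Stain for GFP and score tracing as a fraction of GFP-positive crypts, checking that diet doesn't shift that denominator.
3. Dose by weight, around 100 mg/kg, with fully dissolved tamoxifen, before starting the diet if the question allows.
4. Balance litters and sexes across groups.

Rescore your existing animals first and use that SD in a power calculation. Five per group gives 80% power for a difference of about two SDs, versus 1.5 with eight, so you need to cut the SD by a quarter.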